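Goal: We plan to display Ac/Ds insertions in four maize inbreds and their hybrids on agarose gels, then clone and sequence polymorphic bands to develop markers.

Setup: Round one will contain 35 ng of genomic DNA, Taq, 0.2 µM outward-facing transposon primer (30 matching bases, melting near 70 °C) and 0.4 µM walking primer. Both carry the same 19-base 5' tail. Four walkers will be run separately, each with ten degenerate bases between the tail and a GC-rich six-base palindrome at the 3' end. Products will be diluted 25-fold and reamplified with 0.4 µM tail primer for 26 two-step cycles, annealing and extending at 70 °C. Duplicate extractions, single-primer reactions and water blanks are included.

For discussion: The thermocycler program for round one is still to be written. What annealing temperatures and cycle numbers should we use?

Our two primers need different conditions. The transposon primer should be selective near 68 °C, whereas a walker initially holds on through its six-base palindrome and whichever neighboring degenerate bases happen to match. Its tail contributes nothing on genomic DNA, so an entirely stringent program risks giving us very little.

It is tempting to drop to 30 or 40 °C for such a short anchor. However, the palindrome is GC-rich, part of the pool will match several adjacent bases, and Taq can stabilize a brief pairing by extending it. We should therefore get useful priming in the low fifties. Going colder would increasingly admit imperfect sites, turning discrete bands into a smear.

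The number of permissive cycles probably matters even more. We need only enough to put a walker onto the transposon flanks. Each additional cycle also primes across the large, repetitive maize genome and builds products with a walker at both ends. Because both primers carry the same tail, round two cannot distinguish these from our targets. Their complementary ends will suppress short products by folding back, but that applies to real flanks too and does little against long background fragments. Beyond a few permissive cycles, we would expect the display to get worse.

We can favor the flanks beforehand by copying them linearly at high stringency. Template is not scarce, since 35 ng provides roughly 14,000 haploid genomes, and the 26 cycles of round two will supply most of the yield. Round one therefore need not produce visible bands. Our single-primer reactions and duplicate extractions already cover walker background and chance priming.

We should denature at 95 °C for two minutes, then run 15 cycles annealing at 68 °C, two cycles annealing at 52 °C, and ten final cycles annealing at 68 °C. Each cycle should have 15 seconds at 95 °C and two minutes of extension at 72 °C, with annealing for 30 seconds, lengthened to a minute at 52 °C. We can be fairly confident in this structure, though the best low temperature may differ by a few degrees among the four walkers.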